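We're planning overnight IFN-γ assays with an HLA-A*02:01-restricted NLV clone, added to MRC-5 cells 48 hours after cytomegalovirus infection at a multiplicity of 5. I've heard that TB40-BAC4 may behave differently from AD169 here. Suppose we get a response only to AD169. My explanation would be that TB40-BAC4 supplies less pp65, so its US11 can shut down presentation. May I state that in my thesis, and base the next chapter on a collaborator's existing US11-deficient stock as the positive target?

You may call it a likely explanation, but it is unproven, and the chapter shouldn't depend on it.

The effect itself is real. NLV-specific clones recognize AD169-infected fibroblasts even though that strain has all four classical immunoevasins. On your schedule they can fall to background against TB40-BAC4, which keeps only US11. Plentiful pp65 may let AD169 be seen before evasion sets in, but genes that AD169 lacks, such as UL135, could instead be damping the response to TB40-BAC4. Your collaborator's stock might therefore be silent too.

Nor do all labs see a loss. T cells with engineered pp65 receptors respond to TB40 when present from infection, and a very active line can degranulate against Merlin. Those designs differ in dose and effectors as well as timing, so you can't attribute the disagreement to timing alone.

Here is what I would do.

1. Put TB40-BAC4-infected MRC-5 beside uninfected, NLV-loaded and AD169-infected MRC-5. Expect the AD169 signal to weaken as infection proceeds.
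2. Test the same infected cells with an HLA-C*07:02-restricted clone against the IE-1 CRV epitope, whose recognition persists. MRC-5 has both allotypes, and a line with C*07:01 won't substitute. Give targets 300 U/mL IFN-γ for 72 hours before infection, then wash. This brings the control to full strength without rescuing pp65 recognition.
3. On one pilot plate, add T cells at infection or at 48 hours, at equal dose. Assay undiluted supernatants from both arms after 24 and 48 hours together.
4. If the controls work and pp65 stays flat, try longer continuous co-culture, higher-avidity effectors or another dose, changing only one each time.

In the thesis, report what you observe with its exact conditions, and offer the mechanism as a hypothesis. Build the next chapter on a pp65 readout only where TB40-BAC4 itself gives you a signal.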